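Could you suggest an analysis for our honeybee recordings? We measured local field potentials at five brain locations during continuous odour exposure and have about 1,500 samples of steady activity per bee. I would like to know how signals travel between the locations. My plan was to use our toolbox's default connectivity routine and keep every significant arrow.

Check whether that routine is autoregressive, as partial directed coherence (PDC) and Granger causality are. With even a couple of nonlinear connections, these can scatter arrows among unrelated locations. The model may borrow other channels as proxies for inputs it cannot represent. Phase shuffling destroys those relationships too, so the arrows pass as significant.

Build two maps. For PDC, choose the model order by the Bayesian information criterion and test against 100 or more phase-randomised surrogates.

Then use partial mutual information on mixed embedding (PMIME), allowing every plausible delay. For each location, keep adding the lagged signal giving the most conditional information about its future, using nearest-neighbour estimates, until the gain is insignificant. Drivers with nonzero scores get arrows.

A much denser, conflicting PDC map should be doubted in its entirety. However, odours can evoke oscillations, and PMIME can fail when coupling occupies particular bands, so disagreement does not prove nonlinearity. Leave coupling that is both nonlinear and band-specific unresolved.

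Experience varies between labs, so first try both measures on simulated bee-like signals with known wiring.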